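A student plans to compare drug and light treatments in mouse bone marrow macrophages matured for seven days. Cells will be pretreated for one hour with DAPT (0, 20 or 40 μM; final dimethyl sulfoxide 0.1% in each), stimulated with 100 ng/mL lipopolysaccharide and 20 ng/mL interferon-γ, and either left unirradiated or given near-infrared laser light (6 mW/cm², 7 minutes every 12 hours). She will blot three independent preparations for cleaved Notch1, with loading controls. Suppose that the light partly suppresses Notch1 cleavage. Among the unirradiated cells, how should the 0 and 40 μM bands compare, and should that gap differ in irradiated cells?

I start with what produces the band. Gamma-secretase releases the Notch1 intracellular domain, and DAPT blocks that step. Stimulated macrophages should give a detectable signal, while 40 μM is ample to suppress new cleavage. The existing fragment turns over within hours, so it should fade.

Could dimethyl sulfoxide itself alter Notch1? It is present at 0.1% in every group, including zero DAPT, so its direct effect is shared. For that cancellation to fail, the solvent would have to interact strongly with the drug or light, or nearly erase the starting band. Neither is likely at this low concentration.

I also wonder whether irradiated cells differ in temperature. Each exposure delivers about 2.5 J/cm² at low power, so heating should be slight. Time outside the incubator should be matched, but it is in any case shared by the two DAPT doses within each light condition, and the suppression by light is given.

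That leaves the arithmetic of two treatments reducing the same product. As an illustration, if DAPT takes an unirradiated band from 100 to 10, and light lowers the starting value to 60, DAPT might take that to 6. The gap shrinks from 90 to 54 even though the fractional inhibition is identical.

I therefore expect a much weaker cleaved Notch1 band at 40 μM than at 0 μM in unirradiated cells. Irradiated cells should show the same direction with a smaller absolute gap, because less cleavage remains to be blocked. That narrowing would not by itself show that light weakens DAPT or shares its target.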